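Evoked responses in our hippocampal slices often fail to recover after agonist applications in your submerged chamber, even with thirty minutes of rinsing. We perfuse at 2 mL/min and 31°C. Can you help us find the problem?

My best bet is that the agonist exposure is too harsh for the oxygen available. At 31°C, 2 mL/min is marginal for a submerged slice, and excitation sharply raises demand. However, if you are applying NMDA or DHPG, lasting depression is also the expected result in healthy tissue, so first check that there is a fault.

The fibre volley is the quickest guide. If it shrinks and stays small, or the tissue swells and the antidromic population spike disappears, suspect injury. If it is intact and the synaptic response settles at roughly 50 to 80% of baseline, LTD is likely. A response that is still climbing at thirty minutes suggests slow washout.

For injury, raise the flow to 4 to 5 mL/min, keep the bath shallow and lift the slice on a mesh so both faces are perfused. Bubble every reservoir, including the drug, for at least fifteen minutes, and use short tubing with low gas permeability. Recheck the temperature beside the slice after changing the flow. Then halve the dose or duration. For NMDA, 20 µM for three minutes is a reasonable starting point. In adult slices even that can leave some cells irreversibly depolarized, probably because NMDA lingers, so try switching straight to 100 µM AP5 for five minutes before rinsing. This still permits LTD, provided the AP5 doesn't arrive early. A large, abrupt negative DC shift during application indicates spreading depolarization and is another reason to reduce the dose.

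For slow washout, run dye through the empty chamber and time its arrival and clearance. It should be largely gone within two or three minutes, and otherwise you should shorten the lines and reduce the bath volume. Some agonists linger in tissue regardless, so add the appropriate antagonist from the start of washout. Prompt recovery points to continued receptor activation, although mGluR antagonists can also temporarily reverse DHPG LTD.

Next session, start with a sham switch between two ACSF reservoirs and record for the full duration. A decline there implicates perfusion, electrode movement or slice quality. If the sham is stable and the gentler treatment still abolishes responses, try brief local puffs or an interface chamber. Send us the agonist, dose, duration and example traces if it persists.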